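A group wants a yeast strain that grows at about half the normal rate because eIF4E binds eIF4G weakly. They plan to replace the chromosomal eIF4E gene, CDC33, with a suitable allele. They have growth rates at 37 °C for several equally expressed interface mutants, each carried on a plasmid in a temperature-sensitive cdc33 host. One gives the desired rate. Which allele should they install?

**1. Why might the apparent match disappoint?**

The finished strain will contain only the mutant, whereas the test host may retain inactive eIF4E that competes for eIF4G. At equilibrium, the mutant's share of bound partner is (M/Km)/(M/Km + R/Kr), where M and R are free mutant and resident concentrations and Km and Kr are their dissociation constants. With equal free concentrations, binding ten times more weakly than the resident gives roughly a tenth. With no competitor, that allele might support nearly normal growth.

**2. What measurements should guide the choice?**

Shuffle the same plasmids into a cdc33 deletion strain, and confirm by a discriminating blot that resident protein is absent. Compare hosts at 37 °C, where recovery limited to weak binders would indicate competition. Choose using deletion-host growth at the intended working temperature, then verify the rate after integration.

**3. Can candidates that grew well be dropped beforehand?**

They should stay in. Where a protein forms assemblies with itself, resident copies can disguise a defect, so good rescue is not always reliable either. Evidence for both biases is limited and varies among labs. Only testing each candidate in both hosts will show whether its score shifts.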